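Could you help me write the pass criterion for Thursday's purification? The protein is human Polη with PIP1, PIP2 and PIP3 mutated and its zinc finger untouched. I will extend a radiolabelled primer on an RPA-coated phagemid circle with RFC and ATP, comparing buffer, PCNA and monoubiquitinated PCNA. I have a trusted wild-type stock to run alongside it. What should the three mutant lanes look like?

Expect both clamp lanes to show less extension than the buffer lane. Loaded PCNA apparently obstructs the primer end, and the zinc finger needs at least one PIP box to give stimulation. Requiring "unchanged with PCNA" or "partly rescued by ubiquitin" would therefore fail good protein.

Measure the fraction of primers extended past a fixed length, and divide each clamp value by the buffer value. Pass the batch if basal activity is normal, both ratios are below one, and wild type is stimulated. The evidence is qualitative, so derive cutoffs from verified replicates.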